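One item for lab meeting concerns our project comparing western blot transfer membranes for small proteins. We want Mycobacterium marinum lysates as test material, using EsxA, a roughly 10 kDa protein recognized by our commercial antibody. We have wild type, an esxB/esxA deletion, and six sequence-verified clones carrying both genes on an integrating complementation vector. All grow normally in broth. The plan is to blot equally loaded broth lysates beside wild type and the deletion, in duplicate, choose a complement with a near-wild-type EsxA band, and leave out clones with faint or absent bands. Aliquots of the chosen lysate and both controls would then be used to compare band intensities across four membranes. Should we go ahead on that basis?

The main question is whether choosing a clone by its band could bias the eventual comparison. An integrating vector places the genes outside their native setting, and sequence-verified clones can still differ in expression. Discarding faint clones would matter if the claim concerned how reliably complementation restores secretion or virulence. Here the clone only supplies antigen, and every membrane receives the same lysate, so the reason its siblings differ cannot affect the ranking.

EsxA is known to be secreted, which means a lysate band reflects export as well as production. A near-wild-type band therefore would not prove normal function, but no such proof is needed. If broth growth leaves too little EsxA in the cells, the duplicate screen will reveal that before the comparison begins.

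The construct also supplies EsxB, a similarly sized binding partner that helps stabilize EsxA. Their complex should separate in a denaturing gel. Because the deletion removes both proteins, it cannot strictly exclude antibody recognition of EsxB, but nothing suggests that cross-reaction, and the signal would still come from a small protein. The deletion does reveal unrelated bands and lysate background on each membrane, while wild type shows whether the native protein behaves like the complemented one.

The screening blot itself uses a membrane, which might seem to give that material an advantage. However, the clones encode the same protein and are judged against wild type on the same blot. Selection is therefore for abundance, with no evident route to selecting an affinity for one surface. Choosing a wild-type level also avoids an extreme producer whose signal might hide differences in retention.

Finally, a 10 kDa protein can pass through a membrane or wash off it, but those losses are part of the performance being measured.

None of these objections undermines the stated purpose, and confidence in the design is high. The work should go ahead as planned, using a near-wild-type complement, leaving out the faint or negative clones, and comparing the four membranes with shared aliquots.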